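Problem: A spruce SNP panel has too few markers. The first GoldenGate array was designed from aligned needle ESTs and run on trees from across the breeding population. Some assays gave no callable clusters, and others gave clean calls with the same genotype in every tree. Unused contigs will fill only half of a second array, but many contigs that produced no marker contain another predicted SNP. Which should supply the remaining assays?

The clean, invariant calls are the warning sign. Those assays worked and found no SNP, so the reads behind the prediction may contain errors or a rare haplotype. The same reads often support the contig's other candidates. An uncallable assay more likely met a local obstacle, such as an intron under an oligo, which another site escapes.

Set aside probable paralogues, indicated by observed heterozygosity above about 0.9. Fill the array from unused and failed contigs with equal priority, avoiding the failed oligo sites. Prefer candidates with more than two minor-allele reads, ideally from different trees, although this untested filter favours common alleles. Take monomorphic contigs last, whatever their design scores.

Expect failed contigs to yield about as well as unused ones, and roughly 1.5 times as well as monomorphic ones. The evidence is limited and may not transfer to spruce, particularly where short exons or dense variants make failures recur. Check in a pilot by multiplying assay success by the polymorphic fraction of working assays for each class of contig.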